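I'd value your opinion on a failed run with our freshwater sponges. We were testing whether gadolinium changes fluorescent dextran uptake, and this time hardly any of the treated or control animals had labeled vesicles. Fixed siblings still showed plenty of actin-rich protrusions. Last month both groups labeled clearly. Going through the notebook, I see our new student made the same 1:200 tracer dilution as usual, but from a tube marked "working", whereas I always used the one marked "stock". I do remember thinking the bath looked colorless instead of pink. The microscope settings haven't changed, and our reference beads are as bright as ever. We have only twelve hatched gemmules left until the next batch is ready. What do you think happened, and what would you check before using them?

Most likely the tracer was diluted twice: the "working" tube was already diluted, then went in at 1:200. That fits the colorless bath and the loss of signal in both groups. The beads argue against a microscope fault, and gadolinium can't explain the controls. The protrusions are reassuring, though they don't prove uptake.

I'd check in this order:

1. Ask the student and check the records for what "working" contains. If it was the final bath concentration, the sponges got 200 times too little.
2. Without using any animals, dilute each tube 1:200 in sponge medium and compare fluorescence against a blank, including leftover bath if you have it. A much dimmer "working" sample confirms too little tracer. If both are dim, make fresh stock.
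3. Once you have a properly pink bath, test one or two untreated sponges using last month's protocol. If they label, use the rest, five per group if ten remain, and repeat with the next batch.
4. If they don't label despite good tracer, save the others. Check for an open osculum and pumping, replace the medium, and compare their age with last month's animals. Also confirm that the dextran is fixable if you fix before imaging.

Treat the failed run as uninformative about gadolinium, and relabel both tubes with concentration, date and the dilution to use.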